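A quick reader, learning that glutaraldehyde hardly reacts with duplex DNA, would conclude that fixed p53 protein drops its DNA on a detergent gel. In fact, enough labelled DNA stays to mark the protein bands. Whether it is bonded or trapped is unknown. My takeaway is that detection can succeed without guaranteed retention.

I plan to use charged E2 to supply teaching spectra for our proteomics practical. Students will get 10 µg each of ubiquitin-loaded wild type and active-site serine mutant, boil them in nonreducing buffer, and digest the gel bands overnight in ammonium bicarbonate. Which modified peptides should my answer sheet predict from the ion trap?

Here too, an attachment faces conditions that should, on paper, undo it. Arguments from reactivity overlook how little must remain to be seen. Diglycine on cysteine is my counterpart of the labelled DNA, though I have no reason to invoke trapping. Predicting serine alone would have me marking correct answers wrong.

I'll predict both peptides, each heavier by 114.0429 Da, because abundant thioester and oxyester conjugates can both be identified after this treatment. I'll rehearse with the pair and no-ATP controls, leaving out DTT and iodoacetamide. The sheet will add that heat and long alkaline incubations can still remove ubiquitin, so scarce samples need room-temperature SDS and perhaps a short acidic digest.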